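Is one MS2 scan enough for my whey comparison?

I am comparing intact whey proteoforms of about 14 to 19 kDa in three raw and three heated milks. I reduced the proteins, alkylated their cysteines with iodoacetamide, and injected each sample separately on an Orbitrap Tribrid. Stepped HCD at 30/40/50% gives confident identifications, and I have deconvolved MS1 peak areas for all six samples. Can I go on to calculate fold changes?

**Best answer**

Peak areas like yours arise when the instrument records intact ions as they elute, and the software combines their charge states and integrates the signal over time. The abundance is measured before fragmentation, and MS2 only supplies the name.

Collision energy limits quantification when intact proteins carry iodoTMT and are pooled, because each sample's share must then be read from reporter ions. Sequencing energies release those poorly, which is why such experiments benefit from an 80% HCD scan alongside a 25% CID scan. Your cysteines carry plain iodoacetamide adducts and each milk has its own run, so you have no reporters to release.

Go ahead with the data you have. Match features across runs by mass and retention time, normalize for loading, and take logarithms of the areas. Inspect missing or overlapping peaks, then compare heated with raw milk, correcting for multiple testing. Since stepped HCD already identifies your proteoforms confidently, it is doing everything you need from it.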